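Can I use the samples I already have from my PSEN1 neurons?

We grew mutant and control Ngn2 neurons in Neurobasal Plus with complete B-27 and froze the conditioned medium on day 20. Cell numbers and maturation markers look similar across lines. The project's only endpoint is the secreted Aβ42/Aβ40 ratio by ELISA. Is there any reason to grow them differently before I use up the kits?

Go ahead with those samples. Complete B-27 is a concern when comparing respiration or oxidative stress, because its antioxidants can disguise the mutants' weakness. For spare capacity, you would use B-27 minus antioxidants from day 5 and allow until day 20 with Ngn2 alone, or day 12 with miR-9/9* and miR-124. Reports on that are mixed, so you would check both supplements yourself.

Your endpoint is amyloid secretion, which can be measured in complete medium. Run the ELISAs with your normal standards and a medium blank, then compare ratios across independent differentiations.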